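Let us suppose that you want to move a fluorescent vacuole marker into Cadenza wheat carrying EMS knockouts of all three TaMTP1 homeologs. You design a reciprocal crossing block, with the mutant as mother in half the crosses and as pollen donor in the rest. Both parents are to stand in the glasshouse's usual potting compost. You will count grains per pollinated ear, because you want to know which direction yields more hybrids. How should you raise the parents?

Get the knockout parents out of compost and into equal volumes of sand and perlite, on a feed with very little zinc. That decision matters more than anything you do with your forceps.

In unsupplemented compost, at around 40 mg/kg zinc, these plants suffer zinc toxicity in their flowers. Anthers and carpels carry roughly triple the normal amount. The pollen has no starch and won't germinate, so the mutant fails as a father. The stigmas develop badly and even wild-type pollen gives no seed, so it fails as a mother too. Perhaps the stem nodes let too much zinc through to the ear, or perhaps storage fails in the flowers themselves. That part is unsettled.

Would a sandy soil with half the zinc do? You would get plants of normal height, but no selfed seed, and the few florets fertilized by wild-type pollen would not fill their grains.

So here is the procedure. First, genotype the seedlings while they are young. Second, wash the compost off their roots and move them into the sand and perlite, with wild-type siblings beside them. Third, make up the feed, which contains 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8. Fourth, apply it three times a week, right through to maturity.

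Grown this way, the knockouts set as much selfed seed as the wild type and can be crossed in either direction. Take the recipe whole, since cutting zinc alone in some other medium is unproven. Your marker parent has working MTP1 and can stay in compost. Transplant the mutants, and then make both sets of crosses.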